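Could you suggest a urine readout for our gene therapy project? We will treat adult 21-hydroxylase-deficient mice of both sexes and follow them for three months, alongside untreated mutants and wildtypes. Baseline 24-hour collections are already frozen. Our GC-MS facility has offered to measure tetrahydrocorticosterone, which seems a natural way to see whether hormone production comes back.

Build your readout around tetrahydroprogesterone bearing three extra hydroxyl groups, provisionally placed at 6, 11 and 16. It marks the deficiency in males and females alike. Tetrahydrocorticosterone is a supporting measure for females only. Even healthy males have none detectable, so a fully corrected male could look like a treatment failure. Substituting pregnanediol by analogy with patients could also miss the useful peak, because mice add more hydroxyls than human metabolism predicts.

Have the facility run your baseline urines in full scan as methyloxime-trimethylsilyl derivatives. Within each sex, look for a mutant-enriched peak with the calculated molecular ion at m/z 683 and fragments at 652 and 562. Tetrahydrocortisol shares those masses, so examine the entire spectrum and retention index before selecting quantifier and qualifier ions. Unless you obtain an authentic standard, call the identity tentative and the amounts semiquantitative.

Establish separate male and female cutoffs, and test them in independent genotyped animals. The marker's response to therapy is unproven, so confirm that it moves with plasma progesterone before interpreting a decline as rescue.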